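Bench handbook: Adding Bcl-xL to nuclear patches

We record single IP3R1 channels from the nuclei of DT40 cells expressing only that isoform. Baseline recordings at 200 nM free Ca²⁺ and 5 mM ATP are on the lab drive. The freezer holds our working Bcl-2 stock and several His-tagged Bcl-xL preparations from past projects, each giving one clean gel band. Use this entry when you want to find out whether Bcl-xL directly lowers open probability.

1. Select Bcl-xL spanning residues 1–233. Removing its membrane anchor can abolish inhibition, even though purified Bcl-2 tolerates the equivalent cut.

2. Obtain an intact mass for every batch. Bacterial proteases can trim the tail, and neither a clean band nor an N-terminal tag excludes that.

3. Titrate 8–500 nM against dye-filled liposomes with 100 nM Bax and 20 nM Bim. Look for release to fall to half the Bcl-xL-free value in the tens of nanomolar. Folding tests cannot substitute, because tailless protein can be more heat-stable yet inactive across this range.

4. Activate channels submaximally, usually with 1 µM IP3, since saturation masks inhibition. Check separately for sensitization near 100 nM.

5. Record with 0.1, 0.3 and 1 µM Bcl-xL, vehicle, anchorless Bcl-xL and anchorless Bcl-2. Support for the anchor requirement is slim, so accept it here only if anchorless Bcl-xL is the sole inactive protein.

6. Finish with full-length K87D that retains liposome activity. Opening should stay near baseline, which argues against a nonspecific protein effect.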